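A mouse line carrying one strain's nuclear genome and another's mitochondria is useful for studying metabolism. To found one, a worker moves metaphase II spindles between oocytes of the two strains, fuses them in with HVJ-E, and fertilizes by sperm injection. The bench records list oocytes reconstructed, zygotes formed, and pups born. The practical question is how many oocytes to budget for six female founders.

A metaphase II oocyte can be released from arrest by handling as well as by sperm. Aspiration and fusion may suffice, probably by admitting calcium. If reconstructed oocytes rest before injection, some enter anaphase unfertilized, and the budget may have to absorb the loss of roughly a fifth of the zygotes.

The remedy is to deliver the sperm first, into the intact recipient and clear of its spindle. Proceed directly to 5–10 minutes in 2.5 µM cytochalasin B, then withdraw that spindle. Treat half the donor karyoplast with HVJ-E for 40–60 seconds and hold it against the recipient membrane, beneath the zona, for 3–5 minutes. Wash well, since lingering cytochalasin can prevent polar body extrusion.

Six females require, on average, 6 ÷ (F × B × 0.5) reconstructions. Here F is the fraction showing two pronuclei and a second polar body, and B is pups per normal zygote. F can approach the value for injection alone, but experience differs between laboratories. Measure it under both orders, using equally aged oocytes, before ordering animals.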